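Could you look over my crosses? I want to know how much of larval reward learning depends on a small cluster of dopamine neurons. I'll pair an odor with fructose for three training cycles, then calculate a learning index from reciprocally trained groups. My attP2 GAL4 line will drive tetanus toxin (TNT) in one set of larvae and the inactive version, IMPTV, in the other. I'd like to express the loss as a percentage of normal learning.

Give that percentage its own denominator by crossing UAS-TNT to empty attP2. Those larvae express neither toxin. Match their background to your other two groups and train all three together.

Here's why I'd bother. Larvae with IMPTV in one sensory pair are less drawn to dilute synthetic pheromones than non-expressing controls, while still outperforming TNT larvae. One suspicion is that the inactive protein bothers the cells, though I wouldn't bet on that over the driver, insertion or background. For learning, I'd simply want to check.

Call the non-expressing mean B, the IMPTV mean I and the TNT mean T. Your total percentage loss is 100 × (B − T)/B. Dividing I − T by I would understate it if I is low and some learning survives. Also put confidence intervals on B − I and I − T.

If I does sag, test each of its two transgenes alone. My first try would be backcrossing any line that also scores low. Quote the percentage against B, and offer I − T as your cautious figure for synaptic block, assuming comparable expression.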